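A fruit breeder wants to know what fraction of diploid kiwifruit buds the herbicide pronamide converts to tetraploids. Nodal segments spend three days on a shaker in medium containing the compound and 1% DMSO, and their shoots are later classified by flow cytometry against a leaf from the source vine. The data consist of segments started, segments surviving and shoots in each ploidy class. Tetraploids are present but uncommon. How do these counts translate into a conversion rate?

The only undrugged tissue here, the reference leaf, never experienced the shaker or the solvent. Those conditions can yield tetraploids and mixoploids without an antimitotic, which gives each tetraploid two possible origins.

Let b be the probability that a surviving segment gives a tetraploid shoot without the drug. Let d be the probability that the drug converts one that otherwise would not. If survival is unrelated to ploidy, the treated proportion is

p = b + (1 − b)d.

The drug's added yield is therefore p − b, and d = (p − b)/(1 − b). Reading p as the conversion rate assumes that b is zero. The error is minor when p is large, but when p is a few percent, b could account for all of it. Evidence about b is too scant to borrow a value, and the procedure follows from having to measure it.

1. To reproduce b, run drug-free segments of each genotype concurrently, with matching DMSO, shaking, duration and subculture. Examine untreated stock as well, to identify prior mixoploidy.
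2. Use equally large groups. The chance of seeing no tetraploids in n control shoots is (1 − b)^n. Setting this to 0.05 gives b ≈ 3/n, so about 60 clean shoots are needed to put b below 5%.
3. Classify both groups by the same cytometry procedure, using one shoot per survivor because sister shoots may share a doubling event. Count mixoploids and octoploids apart from tetraploids.
4. Estimate p − b with a confidence interval, and compare the counts by Fisher's exact test.
5. Since yield per starting segment equals survival multiplied by yield per survivor, repeat the comparison for that yield and for mortality.
6. Use several concentrations at constant solvent. Handling is then fixed, so a rise in p points to the drug, while a plateau well above b may reflect saturation.

The existing counts supply one equation with two unknowns. They show that tetraploids were recovered and leave pronamide's share undetermined.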